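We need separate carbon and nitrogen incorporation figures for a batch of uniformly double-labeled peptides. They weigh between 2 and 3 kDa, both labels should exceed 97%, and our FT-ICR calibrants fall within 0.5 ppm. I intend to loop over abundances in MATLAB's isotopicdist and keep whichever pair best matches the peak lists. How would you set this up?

The ¹³C and ¹⁵N mass shifts differ by just 6.3 mDa, so fitting both enrichments takes 1 ppm accuracy from spectrum and simulation alike. Changing only the abundances in isotopicdist may leave heavily labeled peptides some 5 ppm off or worse, far beyond your instrument's error. Put emass, which calculates centroids directly, in your loop instead. The problem is sparsely documented, but you can check either program at 100% labeling against a hand-summed mass. Then match peaks within 1 ppm and minimize the root-mean-square intensity difference. Looser matching lets wrong pairs fit well.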